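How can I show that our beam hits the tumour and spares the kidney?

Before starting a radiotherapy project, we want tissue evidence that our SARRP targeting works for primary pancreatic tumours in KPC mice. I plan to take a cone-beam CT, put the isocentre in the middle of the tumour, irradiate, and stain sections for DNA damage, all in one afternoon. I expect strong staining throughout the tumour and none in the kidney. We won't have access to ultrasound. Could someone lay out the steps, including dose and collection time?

Start a day earlier than you intend. On an unenhanced scan the tumour merges with adjacent organs, even with additional projections, so you could deliver a perfectly accurate beam to the wrong place.

1. About 24 hours before imaging, inject Fenestra LC intravenously. Try the supplier's dose first. Despite being a liver agent, it accumulates in these tumours. Don't squeeze the injection into the same afternoon, since at one hour you get visible vessels and an uncertain tumour boundary.
2. Scan the next day. Suitable settings are 60 kV, 0.8 mA and 1440 projections, for an imaging dose near 6 cGy.
3. Find the mass with patchy enhancement. Identify the liver and spleen by shape and position, because they will also be bright.
4. Contour all of the mass, including its faint areas. Tumour can be as dim as kidney, so a brightness threshold could shrink your target and displace its centre.
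5. Set the isocentre from that contour, and arrange the beams to cover it while avoiding the kidney you want to spare.
6. Deliver 4 Gy.
7. One hour later, euthanise the mouse and collect the tumour, the spared kidney and the adjacent duodenum. The duodenum matters because it can be irradiated along with the target.
8. Stain the sections for γH2A.X. The tumour should be positive and the spared kidney negative.

There is also a cheaper, less invasive way to get an outline on the day, which is to give 250 µl of iohexol intraperitoneally and scan about eight minutes later. Fenestra LC is not known to locate tumours more accurately, but the iohexol approach needs prior ultrasound to identify the mass. Giving 150 µl of iohexol intravenously won't help, as it produces no tumour contrast on scans lasting minutes.

With your equipment, book the Fenestra LC injection for the previous afternoon and aim at the whole mass.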